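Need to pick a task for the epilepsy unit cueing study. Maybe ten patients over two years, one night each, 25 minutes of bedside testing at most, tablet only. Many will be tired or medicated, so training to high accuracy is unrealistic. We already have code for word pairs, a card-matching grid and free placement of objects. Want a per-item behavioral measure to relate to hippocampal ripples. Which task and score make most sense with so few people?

Use free placement, scored as drift: the distance between each object's pretest and morning placements. Briefly trained patients will retain slightly wrong locations, which are presumably what cues reactivate. Drift isn't guaranteed to be more sensitive, so also report error from the true location.

1. Start with about 24 objects, two learning rounds with feedback and a pretest without it, fitting within 18 minutes to leave time for morning recall.
2. Set aside likely pretest guesses (errors over two SDs above the patient's mean). Cue half the rest with related sounds, matching sets on pretest error.
3. With conditions pooled, check that drift is smaller than morning error for most patients. Otherwise, make error primary.
4. Model each item's score from pretest error and cue-locked ripple rate, centered within patient, with patient intercepts. Test cued versus uncued separately. With at most 120 cued items, expect to detect only sizable effects.
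5. Log-transform distances to limit the influence of guesses, and estimate chance by shuffling targets.

Have patients tap and confirm, since dragging is harder when drowsy. If pilots are near chance, drop to 16 objects. Choose the grid only if motor problems prevent precise tapping.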